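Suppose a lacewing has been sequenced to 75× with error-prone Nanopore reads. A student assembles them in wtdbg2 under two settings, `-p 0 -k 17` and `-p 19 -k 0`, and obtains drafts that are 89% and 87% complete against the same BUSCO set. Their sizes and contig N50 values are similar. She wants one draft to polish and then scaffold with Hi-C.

Nanopore reads often miscount homopolymers. Compressed seeds (`-p 19`) tolerate those errors, while ordinary seeds (`-k 17`) retain distinguishing length information. Each therefore probably finds overlaps the other misses. Overlaps determine contigs, so the drafts can lose different genes and break at different places.

Let A and B be the sets of complete BUSCO identifiers in the stronger and weaker drafts, among N searched. Choosing A forfeits a possible gain of up to roughly |B \ A| / N, which totals cannot reveal. If the weaker draft adds genes or joins, combine them with quickmerge, then verify that completeness and contiguity exceed both inputs without appreciable extra duplication.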